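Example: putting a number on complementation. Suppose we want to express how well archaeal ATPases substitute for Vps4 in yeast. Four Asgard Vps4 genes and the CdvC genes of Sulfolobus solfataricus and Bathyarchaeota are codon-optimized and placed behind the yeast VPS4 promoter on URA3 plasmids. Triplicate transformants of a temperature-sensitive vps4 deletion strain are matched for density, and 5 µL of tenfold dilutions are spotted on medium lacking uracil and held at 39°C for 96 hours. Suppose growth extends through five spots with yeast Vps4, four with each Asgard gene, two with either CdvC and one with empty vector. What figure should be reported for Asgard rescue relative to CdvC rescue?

Each additional spot represents growth from a tenfold smaller inoculum. Taking empty vector as the baseline, CdvC extends growth by one dilution, Asgard Vps4 by three and yeast Vps4 by four. The Asgard advantage over CdvC is therefore two tenfold steps. Dividing four spots by two would wrongly treat a logarithmic scale as linear.

One concern is that 39°C might leave the CdvC enzymes inactive. Sulfolobus grows near 80°C, so its ATPase probably turns over more slowly in yeast, although the same cannot be assumed for the Bathyarchaeota protein. However, both give growth beyond empty vector, which argues against complete inactivity, and they give the same endpoint despite their different origins. More fundamentally, the quantity sought is how well each gene substitutes in yeast under these conditions. Slow catalysis, lower protein abundance and poor recognition of yeast ESCRT-III would all be real reasons for weaker substitution. Temperature could affect the explanation for the gap without invalidating its measurement. ATPase assays at 39°C and protein levels would be needed only to attribute the gap specifically to partner recognition.

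The other concern is resolution. An endpoint depends on both survival and growth to visibility by 96 hours, and a tenfold series locates it only to within about one step. That rules out a precise ratio, but is unlikely to erase a two-step separation shared by four Asgard genes and two CdvC genes at matched starting densities.

The figure to report is roughly 100-fold greater rescue by Asgard Vps4 than by CdvC, defined by the limiting dilution showing growth at 39°C after 96 hours. On the same scale, Asgard rescue is about 1,000-fold above empty vector and tenfold below yeast Vps4, while CdvC is about tenfold above vector. These are order-of-magnitude estimates of growth complementation and should not be presented as ratios of enzyme activity.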